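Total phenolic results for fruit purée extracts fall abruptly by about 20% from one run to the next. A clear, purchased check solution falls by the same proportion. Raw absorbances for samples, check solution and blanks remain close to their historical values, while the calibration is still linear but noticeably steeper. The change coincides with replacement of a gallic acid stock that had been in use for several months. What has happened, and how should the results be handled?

The old gallic acid stock has most likely degraded. Weak standards flattened the calibration and inflated earlier results, so the new, lower values are probably correct.

1. Confirm this with an independently weighed fresh stock, run alongside both others and compared with the check solution's assigned value. This also catches an overstrength new stock. Check the hydrate form, which can explain about 10%.
2. If confirmed, accept the new results and flag the earlier ones, the latest of which were about 25% high.
3. Plot historical slopes and check results to date the drift. Avoid a blanket correction, since degradation was probably gradual.
4. Reassay frozen samples or recalculate run by run using the check solution, marking those values as estimates and notifying recipients.

From now on, make stock weekly or freeze single-use aliquots.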